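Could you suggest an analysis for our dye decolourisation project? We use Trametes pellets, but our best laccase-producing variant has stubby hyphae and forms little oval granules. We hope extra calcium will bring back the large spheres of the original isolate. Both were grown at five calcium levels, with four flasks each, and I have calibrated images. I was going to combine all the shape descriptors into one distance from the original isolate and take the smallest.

Keep the descriptors apart, because one may penalise the recovery you want. If long hyphae reappear on parts of a granule, it can become bigger and more spherical while losing solidity. Your distance could count that fringe as a setback. Morphology number is vulnerable too: it is about (solidity/aspect ratio)^1.5 and holds steady when both decline in proportion.

1. Draw a calcium response curve for each descriptor in both isolates, with one point per flask.
2. Work out pellet area as a percentage of all fungal area, excluding mats mistaken for pellets.
3. At every level, find the difference between isolates in diameter, aspect ratio and that percentage. Base intervals on the four flasks and choose the level with the smallest differences, noting any disagreement.
4. Put cultures with falling solidity under the microscope. Look for intact outgrowth, torn surfaces and tracing mistakes. Let solidity influence the choice only if it reflects recovery.
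5. Cross-check against length and length per branch of young hyphae on agar.

Support for this pattern is narrow and comes from Aspergillus, so step 4 is your test of whether Trametes behaves similarly.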